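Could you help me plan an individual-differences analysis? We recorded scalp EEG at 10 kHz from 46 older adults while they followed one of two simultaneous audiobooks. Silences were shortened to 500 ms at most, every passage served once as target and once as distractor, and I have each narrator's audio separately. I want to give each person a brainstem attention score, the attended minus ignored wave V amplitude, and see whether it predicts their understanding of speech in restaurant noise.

Before correlating anything, make sure the score comes from the brainstem. Even 500 ms pauses evoke large cortical offset and onset responses that depend on attention. Deconvolution smears them into a slow shift under wave V, so your score could predict comprehension simply because it measures cortical attention.

1. Check that passage order was counterbalanced. Keep only passages heard in both roles, since different stories can give unequal responses even with one narrator.
2. Filter the continuous EEG with a causal first-order Butterworth at 30–2000 Hz, epoch it, and correct clock drift. Do not count on this filter to remove the shift.
3. Find silences exceeding 490 ms in each narrator's track. Zero the EEG during all of them, even when the other narrator is speaking, and leave the timing intact. This is the essential step. Use that same EEG for both responses.
4. Make each regressor by summing modeled auditory nerve firing rates across characteristic frequencies and resampling to 10 kHz.
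5. For each condition, compute the temporal response function as `IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, summing and averaging over trials. X is the regressor spectrum, Y is the masked EEG spectrum, and b is inverse EEG variance normalized to sum to one. Shift the result later by the model's latency.
6. Plot long negative lags with and without masking. Slow separation well before zero signals contamination. Evidence on its size is limited, so estimate it from your recordings.
7. Once baselines agree, subtract the ignored from the attended 4–9 ms maximum. Record each person's fraction zeroed, because heavy masking can shrink responses.
8. Confirm that attention enhanced the cortical negativity near 100 ms.

Then test the score against zero with a Bayes factor and check its split-half reliability before running the correlation. There may be little detectable brainstem effect left to correlate.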